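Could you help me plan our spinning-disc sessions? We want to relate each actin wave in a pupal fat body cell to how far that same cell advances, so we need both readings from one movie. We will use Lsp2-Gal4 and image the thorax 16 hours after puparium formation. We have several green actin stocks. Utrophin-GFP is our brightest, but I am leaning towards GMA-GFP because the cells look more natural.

Build the cross with LifeAct-GFP, which does not significantly shift speed in these cells. Both of your candidates do, whichever microscope you use. Utrophin-GFP gives itself away with overly stable actin, whereas GMA-GFP cells can look natural and still move at the wrong pace.

Before the main sessions, film Lsp2-Gal4 pupae expressing nuclear mCherry, with and without LifeAct-GFP, at one frame interval in the thorax. Compare nuclear speeds, treating each pupa as a replicate. The ratio of reporter to control, minus one, estimates your bias, and its confidence interval shows how much could remain undetected.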